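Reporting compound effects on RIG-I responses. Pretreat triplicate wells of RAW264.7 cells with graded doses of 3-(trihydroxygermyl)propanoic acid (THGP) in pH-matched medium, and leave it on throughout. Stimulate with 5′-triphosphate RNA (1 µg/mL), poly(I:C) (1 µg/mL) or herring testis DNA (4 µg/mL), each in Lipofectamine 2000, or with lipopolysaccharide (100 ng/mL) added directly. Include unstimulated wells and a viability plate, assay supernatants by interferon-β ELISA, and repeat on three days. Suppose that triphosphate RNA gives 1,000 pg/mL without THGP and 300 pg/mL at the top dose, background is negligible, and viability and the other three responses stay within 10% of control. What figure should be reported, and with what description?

With negligible background, the response remaining at the top dose is 300/1,000, or 30% of control, which is a 70% reduction. What matters for the description is whether something other than the cells' response to this ligand could account for that fall.

One possibility is that THGP, present throughout, disrupts Lipofectamine complexes or their uptake, so that less RNA reaches the cytosol. Delivery would have to fall substantially, by roughly threefold if the response were proportional to dose. Yet poly(I:C) and herring testis DNA depend on the same reagent, and both responses stay within 10% of control. Poly(I:C) is especially informative because it is another RNA, delivered at the same mass concentration. Saturated comparator responses could hide a small loss, and an effect peculiar to one cargo is not strictly excluded, but a large delivery defect sparing both other nucleic acids is unlikely.

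Toxicity, or a general block of interferon production or detection, would likewise need to remove most of the signal. Viability is preserved, the medium is pH-matched, and three other stimuli give normal readings in the same ELISA, so this explanation does not hold up either.

The figure to report is a 70% reduction in triphosphate RNA-induced interferon-β secretion at the stated top concentration of THGP, from 1,000 to 300 pg/mL. It should be accompanied by the dose-response curve and the variation across the three days, each normalised to its own control. A suitable description is that THGP selectively inhibited the interferon-β response to the RIG-I ligand 5′-triphosphate RNA in RAW264.7 cells, while viability and responses to poly(I:C), DNA and lipopolysaccharide remained within 10% of control. This is consistent with action at or near RIG-I's recognition of the ligand, although it does not establish whether THGP binds the RNA or the receptor.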